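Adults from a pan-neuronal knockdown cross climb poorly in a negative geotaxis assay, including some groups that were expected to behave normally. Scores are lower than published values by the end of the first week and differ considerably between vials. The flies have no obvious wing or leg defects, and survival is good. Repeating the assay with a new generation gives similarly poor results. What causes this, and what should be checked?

With controls also climbing poorly, the likeliest cause is handling or assay conditions, especially recent CO2 anaesthesia. Allow 24 to 48 hours of recovery, then test ten age-matched flies of one sex per clean, dry vial, at a fixed time and temperature, with consistent taps. Average three trials per vial.

Next, consider rearing, since crowding and sticky food impair climbing, and 29°C speeds its decline. Standardize density and flip adults every two days. The driver, genetic background or leaky hairpin expression could also contribute.

To separate these, test unanaesthetized wild-type, driver-only, hairpin-only and knockdown flies together. Poor wild-type scores implicate conditions. If just one parental control and the knockdown fail, outcross that line or replace it. Judge knockdowns against these concurrent controls, because published scores depend heavily on the apparatus.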